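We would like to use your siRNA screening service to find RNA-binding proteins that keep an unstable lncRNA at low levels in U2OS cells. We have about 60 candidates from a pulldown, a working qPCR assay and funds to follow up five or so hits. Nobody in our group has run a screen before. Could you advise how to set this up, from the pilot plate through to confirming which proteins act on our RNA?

I would run an arrayed screen in 96-well plates, with one pool of three or four siRNAs per candidate and your qPCR as the readout.

For the pilot, reverse transfect about 3,000 to 5,000 cells per well, comparing 10 and 20 nM siRNA, 0.1 to 0.3 µL lipid, and 48 versus 72 hours. Aim for over 75% knockdown with healthy cells. Try EXOSC3 or MTREX as positive controls for a nuclear RNA, and UPF1 or XRN1 for a cytoplasmic one. Check that your lncRNA amplifies before about cycle 30 from direct lysates, and otherwise purify RNA. Include DNase and no-RT controls, since genomic DNA can swamp a scarce transcript.

Screen in three independent transfections, splitting candidates across two plates to avoid edge wells. Give each plate six non-targeting wells and your best positive control, and normalize to two reference genes.

Retest the top ten reproducible increases, ideally twofold or more, with individual siRNAs. Keep five for which at least two siRNAs deplete the protein and raise the lncRNA. If nothing scores, check knockdown and deplete paralogs together.

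Finally, measure half-life by 4-thiouridine labeling or actinomycin D chase over about four hours, rescue with siRNA-resistant cDNA, and confirm binding by CLIP-qPCR. Even then, a hit may act indirectly. SRSF3 knockdown, at least in HeLa, also depletes the exosome adaptor NEXT (RBM7, ZCCHC8 and MTREX). If your lncRNA is nuclear, blot each hit's knockdown for these and EXOSC3, and assay a known NEXT substrate, such as a promoter upstream transcript. If the proteins fall or that substrate rises, suspect generally impaired decay. Losing regulation after mutating the binding site is your strongest evidence of direct action.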